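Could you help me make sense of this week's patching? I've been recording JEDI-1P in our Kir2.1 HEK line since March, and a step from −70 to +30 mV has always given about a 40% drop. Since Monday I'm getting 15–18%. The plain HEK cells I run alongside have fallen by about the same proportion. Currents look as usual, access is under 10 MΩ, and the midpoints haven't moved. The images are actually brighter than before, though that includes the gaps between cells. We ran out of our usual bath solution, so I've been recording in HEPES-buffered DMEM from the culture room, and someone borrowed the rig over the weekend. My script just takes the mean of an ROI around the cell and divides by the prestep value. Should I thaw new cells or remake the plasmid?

Neither. Your best bet is background fluorescence from the DMEM, which your script counts as signal. DMEM contains riboflavin, which fluoresces green under blue light, and phenol red or serum can add to the background. That fits the brighter gaps, the equal loss in both lines, and the unchanged currents and midpoints.

Background adds to your denominator without adding to the voltage response. Going from 40% to 15–18% would require only that the added light make up about 55 to 60% of your ROI's baseline.

You can test this on the data you already have. Take a nearby cell-free region, subtract its mean from the cell ROI in each frame, and then calculate ΔF/F. Treat a few older recordings the same way, since those values may rise too. If the two sets agree, this week's amplitudes are largely recoverable, although the extra shot noise will remain.

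For your next session, make fresh bath solution. Use your usual recipe, or a standard one containing (in mM) 140 NaCl, 5 KCl, 2 CaCl2, 1 MgCl2, 10 HEPES and 10 glucose, at pH 7.4 and about 300 mOsm. Swap it for the DMEM while imaging one field at fixed settings. The gaps should darken immediately.

If they stay bright, look at what changed over the weekend. Take a frame with the excitation off, where a raised level points to room light, a transmitted lamp left on, or a changed camera offset. If that frame looks normal, check for a swapped filter cube, especially one with a longpass emission filter, or an opened field diaphragm. Comparing the metadata with an older file will reveal changes in exposure, gain or binning.

Keep the subtraction in your script permanently, and log the raw background with each cell so that the next change shows up on the first day.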